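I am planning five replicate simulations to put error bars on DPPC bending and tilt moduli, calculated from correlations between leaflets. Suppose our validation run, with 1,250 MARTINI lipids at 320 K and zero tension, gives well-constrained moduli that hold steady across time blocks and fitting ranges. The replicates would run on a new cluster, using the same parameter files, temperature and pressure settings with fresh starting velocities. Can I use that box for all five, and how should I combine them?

Yes, use that box. A validated size needs another look when a change of force field, composition or conditions could lower qd, the wavevector at which the leaflets decouple. Switching DPPC to CHARMM36, for example, lowers it by about a quarter and removes points from the fit. Your replicates retain the model, temperature and tension, so qd stays near 1.1 nm⁻¹. Your side L is about 20 nm and still supplies about six distinct wavevector magnitudes below 0.9qd.

Give each replicate its own random seed, and discard the opening stretch while it loses memory of the shared structure. Calculate C(q) = Re⟨h₊(q)h₋(q)*⟩ from the leaflet heights, then fit L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴] below 0.9qd for the two moduli and qd. Compare early and late blocks for drift, as you normally would.

Report each modulus as the mean of the five estimates, with a standard error equal to their standard deviation divided by √5. Go ahead and submit all five with 1,250 lipids.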